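# Cell death when combining osmotic stress with mating pheromone

In log-phase MATa budding yeast given 10 µM alpha factor and osmolyte together, about one-third of cells die within two hours in 1 M sorbitol, versus about 6% in 0.75 M KCl. When you combine osmotic stress with a second stimulus to study signaling crosstalk, check whether the cells survive before treating osmolytes as interchangeable. Otherwise, you risk reading death as altered signaling.

## Why it happens

The cause is unresolved, and these recipes differ in osmotic strength as well as chemistry: roughly 1.1 Osm for sorbitol and 1.4 Osm for KCl. One possible explanation is a harmful interaction between sorbitol and pheromone. Another is that the stronger KCl shock reduces death by delaying the pheromone response more. That fits less well, as nearly all cells also survive a milder 0.5 M KCl on agar with 100 µM alpha factor.

## What to do

1. Use 0.75 M KCl with 10 µM alpha factor, added together. Expect about fivefold less death, with some remaining. Copy this recipe before varying its parts.
2. Measure viability under the combined treatment. Stain with 0.01% (w/v) methylene blue before treatment, at two hours and at your endpoint, scoring blue cells as dead.
3. In single-cell analyses, exclude dead cells by a criterion independent of your reporters. Cells with a silent mating reporter are not necessarily dead, because osmotic stress also delays its induction.
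4. Cell death can produce a spurious signal in red fluorescent protein assays. If you use a red reporter, image unstained, reporter-free cells given the same treatment. Any new red signal there is an artifact.

To trace high death, compare no osmolyte, 1 M sorbitol and osmotically matched KCl (about 0.6 M), each with and without pheromone. Excess death only in sorbitol plus pheromone supports an osmolyte-specific interaction. Similar death with one stimulus alone points to that stimulus, while equally high death in both combinations argues against a sorbitol-specific effect.

## How far this reaches

Don't assume that these death rates carry over to other strains, doses, osmolytes, sequential addition or sorbitol alone.

Sorbitol still works as a non-ionic control for whether osmotic stress delays and dampens a bulk mating reporter. It gives the same qualitative answer as KCl, although death could contribute to the lower signal. If your own counts show little death with both, either will do.

## The decision

Default to 0.75 M KCl with 10 µM alpha factor, and count dead cells under the combined treatment before interpreting any reporter.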